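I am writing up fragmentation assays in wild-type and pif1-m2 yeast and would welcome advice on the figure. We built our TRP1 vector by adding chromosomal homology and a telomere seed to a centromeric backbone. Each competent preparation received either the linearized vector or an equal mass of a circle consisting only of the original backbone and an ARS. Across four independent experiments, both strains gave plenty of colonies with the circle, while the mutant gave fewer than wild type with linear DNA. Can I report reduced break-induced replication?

A hasty verdict would reject these data because they pair pif1-m2 with a circle related to the fragmentation vector, and you would repeat sound experiments for nothing. That concern applies when the circle retains the telomere seed. Such a plasmid can give no transformants in this mutant, leaving no usable measure of competence.

Your circle contains only the backbone and an origin. The seed was added to the other construct, so your control is already free of it. You also used that control in both strains, and both transformed well.

Go ahead with the standard analysis. For each preparation, divide each colony count by the fraction plated, then divide the linear-vector value by the circle value. Plot the four efficiencies for each genotype, and give mutant efficiency relative to wild type with its variation among experiments. If the normalized values are consistently lower, report reduced break-induced replication.

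Some remaining mutant colonies are unsurprising, probably because a little Pif1 still reaches the nucleus. Describe the control plasmid in your methods and include the raw counts.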